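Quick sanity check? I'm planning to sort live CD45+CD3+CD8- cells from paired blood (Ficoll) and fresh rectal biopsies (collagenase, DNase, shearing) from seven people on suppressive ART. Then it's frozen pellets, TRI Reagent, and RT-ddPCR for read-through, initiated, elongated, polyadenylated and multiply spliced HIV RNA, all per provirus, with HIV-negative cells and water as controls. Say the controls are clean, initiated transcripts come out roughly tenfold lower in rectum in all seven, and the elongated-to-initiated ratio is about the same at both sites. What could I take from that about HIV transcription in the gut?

Only the rectal cells go through warm digestion and shearing, so I'd start there. Collagenase and DNase act outside intact cells, where they can't reach the RNA or provirus, and your live gate removes most leaky cells. Stress could alter transcription, but induced elongation should raise the elongated-to-initiated ratio, which you don't see. Degradation would have to remove about 90% of both short and longer transcripts from viable cells. That seems unlikely, and putting some blood cells through the same digestion would check it.

Next, small rectal pellets could lose material during extraction. Your denominator comes from the DNA fraction, so losses needn't cancel. However, DNA is usually the harder fraction to recover from TRI Reagent, and losing it would inflate rectal RNA per provirus. To create your result, RNA recovery relative to DNA would have to be tenfold worse in all seven rectal samples. Carrier and a host transcript measured per cell would cover that. Any uninfected CD4-negative cells in your gate add neither HIV RNA nor proviruses, so they drop out.

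I'd take the result as good evidence that HIV initiates less transcription per provirus in rectal CD4 T cells than in blood, with no sign of a different elongation block. Elongated transcripts should therefore also be about tenfold lower, and elongation may still be strongly restricted at both sites. These are steady-state averages over intact and defective proviruses, so they can't distinguish fewer active proviruses from less output by each. Completion and splicing need their own ratios, and the conclusion applies to rectum rather than the whole gut.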